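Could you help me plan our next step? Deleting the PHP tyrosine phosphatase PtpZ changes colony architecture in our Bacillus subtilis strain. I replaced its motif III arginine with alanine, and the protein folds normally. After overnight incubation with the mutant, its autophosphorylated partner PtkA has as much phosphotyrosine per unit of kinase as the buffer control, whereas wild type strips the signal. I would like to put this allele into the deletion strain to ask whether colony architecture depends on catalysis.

A rescue experiment separates catalysis from presence only when the mutant cannot act on its natural substrate. Trouble arises when inactivity is inferred solely from small substrates or peptides. You measured it on PtkA itself, overnight, so go ahead with ordinary complementation.

Introduce wild type, mutant, and empty vector into the deletion strain, then compare colonies, phosphatase abundance, and PtkA phosphorylation. If only wild type rescues at comparable abundance, catalysis is probably required. If the mutant also rescues while PtkA stays hyperphosphorylated, a noncatalytic role is supported.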